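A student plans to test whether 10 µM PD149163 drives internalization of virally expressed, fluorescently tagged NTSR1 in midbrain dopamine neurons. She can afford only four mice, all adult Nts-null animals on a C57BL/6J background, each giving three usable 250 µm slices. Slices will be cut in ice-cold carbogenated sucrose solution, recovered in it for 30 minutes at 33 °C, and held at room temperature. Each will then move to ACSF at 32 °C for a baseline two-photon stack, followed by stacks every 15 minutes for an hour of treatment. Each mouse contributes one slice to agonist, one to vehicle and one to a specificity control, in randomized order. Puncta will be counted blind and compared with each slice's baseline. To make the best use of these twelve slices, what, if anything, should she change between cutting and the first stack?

Cutting a slice depolarizes neurons and releases stored peptides. In an ordinary mouse, released neurotensin could drive NTSR1 inside before the baseline image, which might justify an antagonist during preparation. These mice, however, lack the precursor for both neurotensin and neuromedin N. An antagonist would have no such release to block, and any that lingered could blunt the response to PD149163.

Some puncta will probably be present anyway, because an overexpressed receptor passes through the secretory pathway and can cycle without ligand. Each slice's baseline accounts for those, while the vehicle slice shows changes due to time and imaging. Giving every mouse all three treatments also protects against differences in viral expression between animals, although the number of independent animals remains four.

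Now consider which neurons will supply the counts. As written, the slices appear to stay in sucrose until imaging, so with one microscope the third waits at least two hours longer than the first. Low sodium protects injured cells, and some may still look acceptable when they enter warm ACSF. Once sodium and normal activity return, those cells may swell, bead or fade. An immediate baseline would then include both healthy and failing neurons, whereas the last stack would mainly show the healthy ones. Puncta counts could fall as damaged cells disappear, or rise as beading is mistaken for endosomes.

Even healthy cells will be changing at that moment, since warming speeds membrane traffic and the new solution can shift the tissue. Randomized order and the vehicle control make a false drug effect unlikely. They do not remove the added variation, however, and with one slice per treatment per mouse, a single unsettled baseline could obscure a real response.

She should therefore keep the cutting and warm recovery as planned, but do the room-temperature hold in carbogenated ACSF for at least 30 minutes, then give each slice about 15 minutes in the chamber at 32 °C before choosing cells and taking the baseline. The gain may be modest, but it is likely to be real and costs no tissue. She can confidently leave antagonist out of the preparation.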